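It is easy to credit an entire gel band to a reverse transcriptase moving from one template to its intended partner. The enzyme also moves between copies of the starting template, however, and those products can be equally long. The intended reaction therefore looks more efficient than it is.

Blots of infected immune cells set a similar trap. Gasdermin D can give two closely spaced fragments, only one matching its pore-forming form. Two antibodies may agree because both recognise both fragments, and activation is overstated. In each case, similar size hides different identity.

Exercise.

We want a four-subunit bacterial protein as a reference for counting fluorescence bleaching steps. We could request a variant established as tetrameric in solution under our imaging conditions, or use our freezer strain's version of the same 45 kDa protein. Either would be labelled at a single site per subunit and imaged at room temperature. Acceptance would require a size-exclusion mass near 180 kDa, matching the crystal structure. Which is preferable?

Solution. The acceptance test rests on one size window, which unlike assemblies can share. A compact hexamer could enter it as the wrong fragment enters the blot measurement. Agreement with the crystal, like the second antibody, would reassure without discriminating. Treating six subunits as four would overestimate detection efficiency and make us undercount other complexes.

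Request the established variant. The freezer version could pass the column test as a hexamer, since even one strain-specific cysteine can alter assembly. Before substituting it, compare the exact sequences and run reducing and non-reducing gels. Measure individual masses by mass photometry and native mass spectrometry over several concentrations, approaching imaging conditions as closely as possible. If disulfide-linked dimers appear, repeat with DTT, and accept only a preparation that remains tetrameric in the imaging buffer's redox state.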